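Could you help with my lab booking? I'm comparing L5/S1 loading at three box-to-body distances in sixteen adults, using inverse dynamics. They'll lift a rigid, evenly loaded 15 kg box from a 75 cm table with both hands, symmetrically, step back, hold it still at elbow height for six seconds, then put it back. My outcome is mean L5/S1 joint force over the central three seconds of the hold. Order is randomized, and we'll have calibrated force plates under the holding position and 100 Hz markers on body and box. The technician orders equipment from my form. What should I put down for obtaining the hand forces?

It depends on whether anything about the hand forces is unknown during the three seconds you analyse. Pickup and set-down involve acceleration and load shared with the table, but both fall outside your window. During the hold, the hands support the box's weight, about 147 N. Small tremors and sway average to almost nothing, and the box markers will show whether it stayed still.

Unequal sharing between the hands could matter if you were studying shoulders or asymmetric lifts. Here the box is rigid and evenly loaded and the posture is symmetric, so half each is reasonable. Participants may also squeeze the sides or twist the handles, which markers cannot see. Those opposing efforts cancel across the two arms before reaching L5/S1, where the net load is set by the box's weight and position. Instrumented handles would mostly measure things that drop out of your calculation.

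The weight could also take another route into the body. At the closest distance, someone might rest the box against their abdomen or pelvis, so that some load bypasses the hands in just one condition. Stepping back removes the table as a support, and a visible gap removes this one. Your force plates also give you an independent calculation from the feet upward, which needs no hand forces at all.

Distance will act mainly through the L5/S1 moment, and hence through muscle-generated compression, since the net intersegmental force stays nearly constant. That is a matter of which model output you report, and the same recordings supply the inputs either way.

On the form, put: “No hand-force instrumentation required. Hand forces calculated from box mass, 73.6 N downward per hand, with positions from markers.” Just make sure the box stays clear of the body at the nearest distance. I'm very confident that the plates and motion capture you already have are sufficient for this static hold, so the technician has nothing extra to order for your sixteen participants.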